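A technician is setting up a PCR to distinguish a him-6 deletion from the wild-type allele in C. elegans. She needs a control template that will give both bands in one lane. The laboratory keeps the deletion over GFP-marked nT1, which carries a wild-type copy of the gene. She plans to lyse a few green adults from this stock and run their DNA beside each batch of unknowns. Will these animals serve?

They will. The choice of stock matters when survival is being judged: mus-81; him-6 and slx-1; him-6 homozygotes leave no viable progeny when taken from nT1 stocks, yet can be propagated when taken from hT2 stocks. A claim of complete lethality therefore needs a second derivation.

This technician, however, is drawing no conclusion about survival. Her control has only to contain both alleles, and a green heterozygote does. She should lyse the green adults as planned, check that both bands appear, and run that lysate with a no-template control in every batch.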